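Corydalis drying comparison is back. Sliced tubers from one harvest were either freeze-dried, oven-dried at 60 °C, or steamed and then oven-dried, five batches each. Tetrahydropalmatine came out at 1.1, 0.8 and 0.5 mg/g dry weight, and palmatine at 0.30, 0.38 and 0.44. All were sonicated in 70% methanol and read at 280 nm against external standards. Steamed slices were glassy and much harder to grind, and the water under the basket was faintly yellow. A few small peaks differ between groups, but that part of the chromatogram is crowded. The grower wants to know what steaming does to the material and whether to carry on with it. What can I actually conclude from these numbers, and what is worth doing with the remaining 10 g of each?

Steaming lowers extractable tetrahydropalmatine by nearly 40% compared with oven drying alone, assuming batch scatter is small, but you can't yet say it destroys that much. The palmatine rise fits oxidation, yet explains only a fifth of that loss. The glassiness suggests gelatinized starch that hinders extraction, and the yellow water suggests leaching.

I'd use about 3 g of each, keeping batches separate:

1. Test extraction first. Mill everything through the same sieve, check moisture, and extract 0.2 g portions three times, assaying each round. Include portions swollen in water before adding methanol. If the gap closes, the alkaloid was trapped. Spike recovery won't reveal this.
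2. Assay the steaming water if you kept it. Otherwise, steam 1 g of rehydrated freeze-dried material and assay both solid and water for a rough leaching estimate.
3. If a gap remains, use LC-MS or a shallower gradient with diode array detection to check for coelution and other products. The small peaks can't be interpreted yet.

For now, tell the grower that plain oven drying is the better practical choice for tetrahydropalmatine, unless buyers require steaming or it helps storage. If thorough extraction closes the gap, there is little reason to stop.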